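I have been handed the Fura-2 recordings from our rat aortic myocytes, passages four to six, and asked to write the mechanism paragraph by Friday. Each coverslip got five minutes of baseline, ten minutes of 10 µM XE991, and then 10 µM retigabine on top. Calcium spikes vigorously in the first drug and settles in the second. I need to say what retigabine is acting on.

First I need to know how much current survived, and vigorous spiking cannot tell me. If Kv7.4 dominates, this dose removes most of it and retigabine restores little. If Kv7.5 dominates, about half remains, so anything beyond a doubling would overshoot the starting current. I will run subunit qPCR and patch sister coverslips, measuring current before drugs, in XE991, and in the combination. I will propose an off-target action only if the calming persists with the current almost abolished. Published findings are mixed, which is another reason to measure this myself.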